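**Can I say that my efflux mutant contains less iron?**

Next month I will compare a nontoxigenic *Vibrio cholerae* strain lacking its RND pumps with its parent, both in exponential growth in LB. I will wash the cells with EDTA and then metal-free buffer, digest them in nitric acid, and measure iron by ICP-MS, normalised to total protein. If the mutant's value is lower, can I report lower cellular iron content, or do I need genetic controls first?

**Best answer**

Report a reproducibly lower value as lower cellular iron content. Your design supports that statement without further mutants.

Genetic controls become necessary when iron status is inferred from expression. In this mutant in rich medium, the envelope stress regulator CpxR raises *hutA* while other Fur targets show no clear change. Someone using *hutA* alone could wrongly announce iron starvation, and would need several Fur targets and *cpxR* deletions to sort it out.

You are measuring the metal itself by ICP-MS, with no promoter standing in for it. Whatever CpxR is doing in the living cells, the instrument measures the iron present in the digest.

Use independent cultures harvested at matched density, and wash them identically. Carry blanks through the washing and digestion, calibrate with iron standards and an internal standard, and use your facility's usual correction for argon oxide interference. Subtract the blank and divide by the protein in a matched aliquot. Go ahead with the two strains, and give the comparison as total iron per milligram of protein.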